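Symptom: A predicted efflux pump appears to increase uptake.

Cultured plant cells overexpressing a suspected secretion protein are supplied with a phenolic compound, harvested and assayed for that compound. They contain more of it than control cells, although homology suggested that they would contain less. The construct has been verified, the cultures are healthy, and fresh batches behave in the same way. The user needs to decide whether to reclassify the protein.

Possible cause: The assay overlooks glycosides. Where cells glycosylate the substrate quickly, these make up most of the cellular load, and a pump can deplete them while the unmodified compound goes up. Only a balance of all forms, inside and outside, reveals the net movement.

Remedy:

1. Establish what the cells make. Use LC-MS to compare controls with and without substrate, which separates products from native compounds. Each added hexose contributes 162.053 Da, and isomers may give multiple peaks.
2. Redo the incubation with cell density and induction matched. Freeze both the filtered cells and their medium immediately.
3. Prepare cell extracts in acidified methanol, then determine substrate and conjugates in extracts and medium. Use a glycoside calibrant for glycosides. Lacking LC-MS, measure each sample before and after β-glucosidase treatment, verifying full hydrolysis.
4. Express everything as moles per incubation. Calculate retention as the cellular total divided by the combined total of cells and medium. Divide that combined total by the dose as well, since a difference in recovery can imitate transport.
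5. Keep the efflux assignment if retention drops and the medium gains. Favour import if retention climbs and the medium loses. Steady retention with a shifted free-to-conjugate ratio suggests a change in metabolism or compartmentation.

Confirmation: Measure the pump's enrichment from microsomes to purified plasma membranes alongside H⁺-ATPase. If it lags behind the marker, some probably resides internally, where it might deliver glycosides for hydrolysis, although this explanation is unproven. Where silenced plants exist, profile their roots and exudates, expecting greater conjugate storage and weaker secretion.

Cautions: Evidence for this reversal is narrow and its frequency is unknown, so let step 1 guide you. If hardly any derivatives form, assay just the original compound in both fractions. Intact cells also cannot distinguish export of the parent from export of a glycoside that is later cleaved. Use a cell-free preparation for that question.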